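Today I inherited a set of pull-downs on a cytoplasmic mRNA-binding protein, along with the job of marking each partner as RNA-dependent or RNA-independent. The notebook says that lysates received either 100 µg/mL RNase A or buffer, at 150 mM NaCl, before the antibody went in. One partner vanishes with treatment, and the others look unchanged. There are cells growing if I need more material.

I can mark the vanished partner as RNA-dependent now. The others have to wait, because adding enzyme does not guarantee that it reached their RNA. Some mRNA-protein particles resist digestion in ordinary buffer and become sensitive at high salt. Tight packing is the likely reason, though the evidence is slim and I must check our bait myself.

I will set up pairs of lysates at 150, 450 and 600 mM NaCl, then add the same RNase dose to one of each pair. The salt has to be present while the enzyme works. I will try 30 minutes at 25 °C and adjust that guess by measuring leftover RNA, since salt changes enzyme activity too.

After identical pull-downs and washes, I will divide treated partner/bait by untreated partner/bait at each concentration, over about four independent experiments. A fall confined to high salt means a shielded RNA bridge. If the untreated tube also loses the partner, I cannot score it and will try less salt. Values near one throughout earn the label "probably protein-mediated", which stops short of claiming direct binding.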